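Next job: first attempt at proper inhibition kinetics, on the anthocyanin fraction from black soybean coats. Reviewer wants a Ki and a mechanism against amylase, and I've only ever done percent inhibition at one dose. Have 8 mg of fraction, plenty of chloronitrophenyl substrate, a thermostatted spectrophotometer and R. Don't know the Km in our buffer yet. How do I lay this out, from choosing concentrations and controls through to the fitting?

Measure Km, then IC50, then run a substrate by inhibitor grid and fit it globally. At 37 °C and pH 6.9, with chloride and calcium, choose an enzyme level giving linear rates below 10% conversion. Try eight substrate concentrations from 0.1 to 8 mM, extending if needed. At Km, test doubling dilutions of fraction from 500 µg/mL, dropping any too dark to read (possibly above about 25 µg/mL anthocyanin).

For the grid, use 0.25, 0.5, 1, 2, 4 and 6 times Km against 0, 0.5, 1 and 2 times IC50, colour permitting, on three separate days. At 0.5 mL and an IC50 of 100 µg/mL, that takes about 3.2 mg before blanks, so use microcuvettes if it's weaker.

Keep the stock acidic and frozen, equilibrate dilutions in buffer for an hour, match solvent throughout, and preincubate for a fixed ten minutes. Subtract enzyme-free slopes at each dose, since the pigment drifts at 405 nm. Include acarbose, and check that inhibition survives 0.01% Triton X-100, as loss suggests aggregation.

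Some anthocyanin preparations inflate apparent rates despite blanking. Yours may not, so compare chloronitrophenol standard slopes with and without fraction before the grid. If they differ, or rates match or exceed the control, check by calorimetry or chromatography.

In R, fit untransformed rates with nls, using v ~ Vmax*S/(Km*(1+I/Kic)+S*(1+I/Kiu)). Compare this mixed model with competitive, uncompetitive and pure noncompetitive versions by AICc and residuals, and report confidence intervals. Keep Lineweaver-Burk plots for display only.

Because this is a mixture, give the reviewer an apparent Ki in µg/mL and describe the mechanism as the fraction's inhibition pattern on this substrate.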